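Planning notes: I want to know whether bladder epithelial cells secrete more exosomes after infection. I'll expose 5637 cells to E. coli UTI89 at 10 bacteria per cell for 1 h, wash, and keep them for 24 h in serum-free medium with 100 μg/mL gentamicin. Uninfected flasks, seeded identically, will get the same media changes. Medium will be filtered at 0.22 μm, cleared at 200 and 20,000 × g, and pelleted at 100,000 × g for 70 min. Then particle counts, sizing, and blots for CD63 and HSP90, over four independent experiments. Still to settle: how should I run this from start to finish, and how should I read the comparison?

My first thought is whether infection could kill enough cells for their debris to pass as secretion. UTI89 makes haemolysin, and small fragments would survive my clearing steps. If a dying cell shed roughly ten times the usual material, about 10% extra death could double my yield. But substantial killing generally needs heavier or longer exposure. One hour at ten bacteria per cell, followed by washing and gentamicin, is a mild pulse that 5637 monolayers normally tolerate, and serum withdrawal affects both arms. I expect little excess death, and can verify that at harvest.

Bacterial vesicles could also enter my particle counts. However, most bacteria are washed away and extracellular growth stops, while millions of epithelial cells secrete for a day. I expect a minor contribution by number, and bacterial vesicles cannot supply human CD63.

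I'll therefore run the plan as written. I'll seed matched flasks, count a spare to set the inoculum, infect at near confluence, wash thoroughly and add equal volumes of gentamicin medium. At 24 hours I'll collect the medium, record viable cell numbers and save an aliquot for LDH. I'll do the 200 × g spin before filtering, so that floating cells aren't forced against the membrane, then clear at 20,000 × g, pellet, wash in PBS and resuspend in equal volumes. I'll count and size particles at fixed settings against a processed medium blank, and load blots by equal cell equivalents, because equal protein loading could hide a yield difference.

I'll read the four paired ratios of particles per viable cell. With viability comparable, a consistent rise in roughly 50–150 nm particles, accompanied by more CD63 and supported by HSP90, means infection increases secretion of exosome-sized vesicles. Unchanged counts and markers mean no detectable increase.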